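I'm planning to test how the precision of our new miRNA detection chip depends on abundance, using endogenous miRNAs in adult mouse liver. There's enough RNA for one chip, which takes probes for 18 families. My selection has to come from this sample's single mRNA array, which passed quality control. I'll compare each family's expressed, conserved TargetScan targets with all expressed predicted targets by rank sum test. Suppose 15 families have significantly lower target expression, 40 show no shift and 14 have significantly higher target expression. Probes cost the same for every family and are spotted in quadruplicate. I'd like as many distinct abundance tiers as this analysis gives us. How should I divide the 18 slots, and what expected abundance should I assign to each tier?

The analysis returns three groups, which invites three tiers of six probes: high abundance for the 15 families with lowered targets, medium for the 40 without a shift, and low for the 14 with raised targets.

If a well-made chip contradicted that ordering, the weakest link would be the bottom tier. An abundant miRNA can depress its targets, but as abundance falls, repression simply fades towards zero. An absent miRNA therefore predicts no shift. With one array, there is no reference condition from which targets could have been released.

Could raised targets still mark absence, because the background includes repressed genes? That could contribute slightly, but it should apply to most inactive families alike. Differences in target composition seem more likely. Conserved targets differ from predicted targets generally in gene function, UTR length and baseline expression, and large sets can make small biases significant. I therefore have no sound basis for placing those 14 below the 40.

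The lowered group is also imperfect, since overlapping target sets can lend one family another's signal. Still, its direction matches the mechanism, so I expect enrichment for abundant families. Array failure is unlikely after quality control. Subdividing by p-value would partly sort families by target count, and quadruplicate spots improve the precision estimate without adding abundance levels.

I would use two tiers, giving nine slots to the families with the largest downward effect sizes and nine to unshifted families with effects nearest zero and plenty of targets. The raised group gets none. The first tier is expected to be relatively abundant, and the second lower on average, including some undetectable families, with no defensible copy numbers for either. As one precaution, I would plot precision against measured spot intensity as well as tier, since the tiers will probably overlap. I am confident that a third tier is unsupported, and only moderately confident about individual assignments.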